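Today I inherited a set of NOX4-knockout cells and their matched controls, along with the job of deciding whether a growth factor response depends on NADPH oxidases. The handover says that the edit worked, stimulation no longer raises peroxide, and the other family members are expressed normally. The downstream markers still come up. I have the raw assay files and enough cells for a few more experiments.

I need to know whether peroxide production actually fell. Cells lacking NOX4 can stop responding with a rise yet run higher at rest, because NOX1 can work harder without being more abundant, possibly through increased p22phox. My first task is therefore to compare H₂O₂ ÷ (mg protein × hours) across both genotypes, stimulated and unstimulated. Then I will measure p22phox, NOXO1, NOXA1 and RAC1. High, flat output means transiently knocking down the remaining oxidase and looking for both peroxide and marker induction to decline. Published experience is inconsistent, so I will verify this here.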